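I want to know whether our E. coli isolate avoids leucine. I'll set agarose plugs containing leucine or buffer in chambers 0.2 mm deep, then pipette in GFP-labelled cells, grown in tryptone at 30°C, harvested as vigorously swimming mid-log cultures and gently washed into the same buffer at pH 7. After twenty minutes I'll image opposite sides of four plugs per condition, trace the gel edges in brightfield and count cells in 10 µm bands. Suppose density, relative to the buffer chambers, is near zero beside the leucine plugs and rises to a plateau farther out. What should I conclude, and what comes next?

A cleared zone is what I would expect from avoidance, and the conditions allow it. The cells are swimming well, washing has removed competing amino acids from the tryptone, and leucine should diffuse roughly a millimetre in twenty minutes, giving them both a gradient and time to respond.

Could the zone only look empty? A skirt of agarose could exclude cells, but I am measuring from traced edges, and buffer plugs should have the same geometry. Dimmed GFP could hide cells, but leucine at pH 7 should neither quench it nor appreciably acidify the cytoplasm. Flow from pipetting might sweep one face of a plug, though hardly opposite faces of four plugs, and only those containing leucine.

Could the cells have moved for another reason? Oxygen gradients should be similar in both conditions, since E. coli does not ordinarily use leucine as fuel. Toxicity also fits poorly, because cells that slowed or stopped near the plug would stay fluorescent and tend to collect there. Passive drift along a solute gradient is harder to exclude outright, but I doubt it could nearly empty a region that vigorous swimmers keep re-entering.

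I will conclude, with good confidence, that this isolate avoids leucine under these conditions, most likely by negative chemotaxis. The profile does not identify the receptor or give a sensing threshold, since the concentration outside the plug changes with distance and time. The assay can stay as it is, and next I will run it across a leucine dilution series with fresh cultures to see how the clearing depends on dose.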